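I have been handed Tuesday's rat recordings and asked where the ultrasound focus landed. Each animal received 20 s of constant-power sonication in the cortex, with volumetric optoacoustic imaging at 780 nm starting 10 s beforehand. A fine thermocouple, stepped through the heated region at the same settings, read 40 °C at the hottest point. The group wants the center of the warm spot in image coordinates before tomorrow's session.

My instinct is to look for the largest fractional signal gain. Is there any reason to distrust that?

There would be if we had ablated the cortex. Coagulated brain scatters more light, which probably dims its interior, so at this wavelength the core can lose signal mid-sonication and finish below its surroundings. I would then look for interrupted heating curves in shells around the focus. Labs report mixed results on that behavior, so I would need to check it against histology.

But our hottest point reached 40 °C, and seconds at that temperature do not coagulate brain. Scattering should stay essentially constant while warming raises the Grüneisen parameter. More gain therefore means more warming, and the ordinary map will do.

I will take each voxel's baseline median B, average its signal S over the last second of heating, and compute (S − B)/B. After masking voxels with baselines near the noise floor and smoothing lightly, I will report the centroid of the region above half the maximum gain.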